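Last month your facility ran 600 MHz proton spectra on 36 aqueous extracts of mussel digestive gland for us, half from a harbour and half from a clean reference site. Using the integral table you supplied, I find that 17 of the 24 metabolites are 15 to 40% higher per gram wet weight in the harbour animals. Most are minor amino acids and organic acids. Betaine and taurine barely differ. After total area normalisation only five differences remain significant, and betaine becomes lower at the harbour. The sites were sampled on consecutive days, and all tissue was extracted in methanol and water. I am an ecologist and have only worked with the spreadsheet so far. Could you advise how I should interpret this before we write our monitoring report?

I would base the report on the values per gram wet weight, and would not report betaine as lower at the harbour. Total area normalisation expresses each metabolite as a share of the summed signal. When many rise together, their increases shrink and an unchanged compound appears to fall.

Steady betaine and taurine argue against a simple difference in tissue water, weighing or dilution, which would shift everything together. The increases are therefore probably present in the extracts, but there are three explanations to consider:

- Handling is the first to exclude, because site and sampling day coincide. Longer air exposure raises succinate and alanine, while slow freezing or thawing lets this enzyme-rich tissue release amino acids from protein. Compare tidal state, transport and time to freezing.
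- The animals may differ biologically through food supply, reproductive stage, oxygen or contaminants. Compare size, condition, salinity and any contaminant data.
- Processing may contribute if the sites were extracted or measured separately. Plot the values against batch and run order.

In your spreadsheet, divide each metabolite by taurine for each animal and see whether the differences persist. Then look at the pattern. Markedly higher succinate suggests oxygen shortage, on site or in transit. Leucine, isoleucine, valine, phenylalanine and tyrosine rising together fits protein breakdown, although feeding can look similar. Please also ask us to overlay the spectra, since small integrals are sensitive to broad background signals.

Report percentage differences with confidence intervals and false discovery rate correction across the 24 tests, with the normalised results as a sensitivity analysis. You could write: "Seventeen of 24 metabolites were 15 to 40% higher per gram wet weight in harbour mussels, while the major osmolytes were similar. With one site of each type, sampled on different days, these differences cannot be attributed specifically to contamination."

Next time, freeze tissue in liquid nitrogen on site at the same tidal stage, randomise extraction order and add reference sites.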